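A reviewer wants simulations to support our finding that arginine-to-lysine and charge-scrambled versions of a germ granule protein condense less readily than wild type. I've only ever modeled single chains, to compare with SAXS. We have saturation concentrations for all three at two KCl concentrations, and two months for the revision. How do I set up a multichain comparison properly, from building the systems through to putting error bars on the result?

Use slab coexistence simulations with CALVADOS 2 or Mpipi, which both distinguish arginine from lysine. For each variant, compress 100 to 200 chains into a slab in a box around 20 × 20 × 200 nm, wider for long chains, restraining any folded domains. Match your experimental temperature and ionic strengths.

Pilot wild type for a week, including a low-salt run without electrostatics. If nothing changes despite measured salt sensitivity, short-range attractions may be masking charge effects, so switch models or calibrate a stronger Coulomb term on wild type alone. Then run three independent replicates of all six conditions for about 5 µs at constant volume, discarding the initial drift. Recenter each frame and read both concentrations from the density profile plateaus. Report standard errors across replicates, checking convergence by block averaging.

Compare saturation concentrations as ratios to wild type, since absolute values often miss severalfold. If too few chains escape to measure, raise the temperature equally for all variants or compare critical temperatures.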